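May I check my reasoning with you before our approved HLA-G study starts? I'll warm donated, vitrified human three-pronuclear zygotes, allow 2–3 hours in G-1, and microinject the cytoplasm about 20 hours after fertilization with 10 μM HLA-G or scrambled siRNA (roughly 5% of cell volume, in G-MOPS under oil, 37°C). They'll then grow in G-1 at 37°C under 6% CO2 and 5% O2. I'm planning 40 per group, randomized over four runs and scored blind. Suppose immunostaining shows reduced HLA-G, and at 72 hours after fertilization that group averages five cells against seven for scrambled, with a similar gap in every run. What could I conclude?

Let's draw the two arms side by side and ask what could open a two-cell gap. We start with the needle, since piercing a recently warmed zygote and adding 5% to its volume can delay or arrest cleavage. But both arms get the same warming, puncture, volume and RNA load. For injury to explain the gap, it would have to fall more heavily on the HLA-G arm in all four randomized runs. Our controls also reach seven cells, close to the usual day-three count, so we can set injury aside.

Next we look at the embryos themselves. Three-pronuclear zygotes often divide irregularly, sometimes straight into three cells, which makes counts noisy. Randomization spreads that tendency across both arms, so it is unlikely to produce a similar gap every time. It mainly limits how far we can generalize to normally fertilized embryos.

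That leaves the sequence. Diluting 10 μM about twentyfold gives us roughly 500 nM inside the cell, an ordinary dose for embryo injection, though one at which partly matched transcripts could be affected. A scrambled sequence wouldn't share those targets. To explain our result, an unintended target would have to fall far enough to slow cleavage within about two days. That is possible, but such repression is usually modest, and we have direct evidence that the intended protein fell. It qualifies the attribution without overturning the comparison.

So we could conclude that the HLA-G siRNA lowers HLA-G and reduces cell number at 72 hours beyond any effect of injection, supporting a role for HLA-G in early cleavage of these embryos. A second, non-overlapping siRNA or a rescue with resistant mRNA would secure that attribution. We wouldn't yet have shown that HLA-G is essential for division, or that it has the same effect in normal embryos or on implantation.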